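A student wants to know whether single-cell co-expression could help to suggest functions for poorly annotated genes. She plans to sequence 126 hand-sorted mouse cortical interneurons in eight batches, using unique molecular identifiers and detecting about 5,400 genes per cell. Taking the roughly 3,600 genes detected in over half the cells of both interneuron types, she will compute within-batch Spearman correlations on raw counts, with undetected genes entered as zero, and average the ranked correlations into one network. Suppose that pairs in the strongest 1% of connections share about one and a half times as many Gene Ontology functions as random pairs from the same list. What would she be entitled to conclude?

Some zeros will be transcripts that were present but not captured, so could they have manufactured the result? With unique molecular identifiers, a zero is mostly the low end of ordinary count sampling, and Spearman correlation simply ranks it lowest. Every retained gene is also detected in most cells. Scattered misses weaken correlations, and averaging eight batches of roughly 16 cells suppresses chance agreements, so entering zeros is reasonable.

Capture that varies across whole cells does limit the interpretation. It makes raw counts rise and fall together, especially for abundant genes, which often share functions. The enrichment would still exist, but it could reflect abundance as well as shared regulation. Drawing random pairs from the same list does ensure that it is not merely a feature of the 3,600 genes selected.

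She can conclude that the strongest connections are modestly enriched for shared function among commonly detected genes in these interneurons. That supports using network neighbours to suggest functions for testing, without establishing co-regulation or the function of any particular gene.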